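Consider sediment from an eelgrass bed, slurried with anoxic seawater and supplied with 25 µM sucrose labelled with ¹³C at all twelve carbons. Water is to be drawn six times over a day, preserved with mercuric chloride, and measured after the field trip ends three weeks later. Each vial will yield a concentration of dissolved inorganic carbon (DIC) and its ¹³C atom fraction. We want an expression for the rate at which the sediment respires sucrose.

Most people would first calculate the excess label, E = [DIC] × (measured atom fraction − natural atom fraction), and regress it on sampling time. To see what that assumes, follow the carbon.

A sample drawn at time t contains labelled DIC already made in the bottle, B, together with cells and unused sucrose. Even a heavy mercury dose may leave some cells active, possibly because sulfide and organic matter bind it, although the cause and frequency are unsettled. Those cells add an amount W while the vial waits, so

E = B + W.

W can be large. If 20 µM sucrose remains, respiring a tenth adds 24 µM ¹³C. Such additions lower the slope when they affect early samples and raise it when they affect late ones.

One measurement cannot separate two unknowns, so we need a record that storage leaves alone. At every sampling, including zero, freeze 2 ml unpoisoned at −20 °C or colder alongside the 3 ml fixed vial. Measure labelled and native sucrose in it by gas chromatography–mass spectrometry against salinity-matched standards.

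If labelled sucrose has fallen from S₀ to Sₜ, conservation of carbon requires B ≤ 12 × (S₀ − Sₜ). A sound vial has W = 0 and must therefore obey

E ≤ 12 × (S₀ − Sₜ).

At time zero, E should thus be near zero. Acidify each vial with 50 µl of 20% phosphoric acid, measure E, and discard and report those above the bound by more than the combined measurement error.

Regress the rest against time, accounting for withdrawals, headspace CO₂ and slurry dilution. Dividing the slope by the labelled fraction of the sucrose pool gives the rate of sucrose carbon respiration.

Because biomass and fermentation products also take carbon, B normally falls below the bound, and a small W can go unnoticed. Before the trip, therefore, add label to fixed water from a live slurry and see whether E grows over three weeks. If it does, strengthen fixation or store for less time.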